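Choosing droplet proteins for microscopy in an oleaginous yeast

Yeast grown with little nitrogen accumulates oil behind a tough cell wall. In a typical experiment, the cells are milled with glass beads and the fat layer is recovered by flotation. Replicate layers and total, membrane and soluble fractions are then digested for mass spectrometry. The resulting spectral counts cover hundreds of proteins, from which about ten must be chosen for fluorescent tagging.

A true coat protein can make up as large a share of every control as it does of a crude droplet fraction. Contaminants dilute it in the fat layer, and milling may scatter it elsewhere. Requiring enrichment can therefore eliminate excellent candidates. For the same reason, a known coat protein's ratio is unsuitable as a threshold or as grounds for rejecting the material. Check instead that this marker is abundant and that staining shows intact droplets.

Retain proteins with at least two peptides and detection in every droplet replicate. Calculate abundance as (counts/length) divided by the sample's sum of (counts/length), and average the replicates. The top 10% qualify automatically. Others may enter through exclusive detection, enrichment above tenfold against any control, induction above fivefold or lipid-related homology.

Remove obvious contaminants and fill most places in descending order of abundance. Enrichment against all controls settles near ties, but keep a few abundant, unenriched proteins. Neither induction nor a predicted hydrophobic anchor should overturn this order.

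The ranking rests on limited algal evidence, so test it in yeast by comparing each fusion with a neutral lipid stain.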